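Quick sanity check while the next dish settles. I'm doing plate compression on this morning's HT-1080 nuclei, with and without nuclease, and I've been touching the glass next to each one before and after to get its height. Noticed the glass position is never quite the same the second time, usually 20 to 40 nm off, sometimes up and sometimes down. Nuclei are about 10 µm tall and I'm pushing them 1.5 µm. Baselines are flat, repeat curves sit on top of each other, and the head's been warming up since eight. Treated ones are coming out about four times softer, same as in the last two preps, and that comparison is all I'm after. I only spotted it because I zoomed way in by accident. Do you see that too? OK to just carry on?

Yes, carry on. A shift of 20 to 40 nm between glass touches is normal for an AFM working in liquid, even with a warm head. Small temperature fluctuations, piezo creep and uncertainty in picking the contact point all contribute, and since yours goes both ways, there is no sign of a steady drift biasing the results.

Taking your worst case of 40 nm, the effect is small:

- The height of a 10 µm nucleus is off by 0.4%.
- Your 1.5 µm compression is off by just under 3%.
- The apparent modulus from a Hertz-type fit moves by roughly 4%, and less if you take the contact point from the curve on the nucleus itself.

That is well below the usual variation between nuclei and cannot account for a fourfold difference. Flat baselines, overlapping repeats and the same result in three preps all say the measurement is behaving, so there is nothing to correct or repeat from this morning.

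Since you already have both glass touches, use their average for each height. Keep the speed and compression depth the same for both groups, and alternate treated and control dishes if you can, so that time since isolation stays matched. For the methods, it is enough to say that the glass reference typically repeated to within 40 nm.

I would only stop if the shifts grew to a few hundred nanometres, especially in one direction, or if the repeat curves began to separate. In that case, check that the dish is seated firmly, the buffer hasn't evaporated much and nothing is stuck to the plate, then give it another ten minutes to settle. Otherwise, start the next dish as soon as its baseline is steady.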